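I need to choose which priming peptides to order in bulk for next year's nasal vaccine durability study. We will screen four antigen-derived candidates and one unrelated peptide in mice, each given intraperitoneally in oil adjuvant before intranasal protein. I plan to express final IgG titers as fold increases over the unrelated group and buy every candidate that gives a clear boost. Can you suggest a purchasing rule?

Your rule could buy four peptides that do nothing. In one mouse regimen like yours, an unrelated peptide depresses anti-protein IgG about threefold, and every neutral candidate would look like a booster against it. How many controls behave this way is unknown, so check yours by adding an adjuvant-only arm that receives all the protein doses.

Fit an ANOVA to the final log titers and examine confidence intervals, adding mice where they are inconclusive. Order only candidates that exceed both the adjuvant-only and unrelated-peptide arms. If none does, place no order.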